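Some rhinoceros stem cells yield the most germ-cell precursors when the growth factor BMP4 is omitted from their second culture stage. The first stage may already have supplied enough, so the factor-free culture makes a poor negative control.

Frog larvae given no food can likewise fill their guts in seemingly clean water, possibly with microbes or debris. Growth attributed to yolk may then include meals. In each case, "none added" may differ from "none received".

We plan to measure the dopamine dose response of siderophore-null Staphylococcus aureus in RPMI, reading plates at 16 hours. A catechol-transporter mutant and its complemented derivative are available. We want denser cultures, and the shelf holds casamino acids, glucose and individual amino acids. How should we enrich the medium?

Our zero dose is equally exposed to whatever accompanies it. Like the first culture stage or the water, an enrichment could provide the input under test. Casamino acids can contain catechol-like iron carriers that support the parent, but not the mutant, without added ligand. The curve would start high and understate dopamine's benefit.

1. Use plain RPMI if it gives adequate yield with iron. Otherwise add the least purified amino acid mixture that does.
2. Validate it without dopamine, growing washed parent and mutant with and without supplement, each with and without 20 µM FeCl₃.
3. Proceed when both grow poorly without ligand, both grow with excess iron, and a known catechol rescues only the parent.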